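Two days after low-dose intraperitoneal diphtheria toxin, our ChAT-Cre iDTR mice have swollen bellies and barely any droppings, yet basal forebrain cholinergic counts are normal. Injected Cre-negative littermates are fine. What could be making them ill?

Most likely you have ablated cholinergic neurons in the gut and caused a paralytic ileus. ChAT-Cre puts the toxin receptor on most myenteric neurons, including those driving peristalsis. Intraperitoneal toxin reaches these much more readily than the brain, which explains the normal forebrain counts. Loss of parasympathetic neurons could add to the stasis and cause urinary retention, so some of the swelling may be bladder.

Stop dosing and have the vet see them today. The neurons will not recover, and distended mice passing almost nothing will probably need euthanasia. Avoid gavage, including transit assays.

At necropsy, look for dilated bowel without a physical blockage, and check the bladder. Take ileum and colon from both genotypes, pin them flat before fixing, and stain myenteric whole mounts for HuC/D, ChAT and nNOS. Fewer neurons with relative sparing of nNOS cells would confirm it, and cleaved caspase-3 helps this early. If the plexus is intact, examine the dorsal motor nucleus of the vagus and the pelvic ganglia.

I wouldn't titrate the systemic dose further, because the gut is already failing at a dose that has so far spared your target. Instead, inject a Cre-dependent caspase virus, such as AAV-FLEX-taCasp3-TEVp, into the basal forebrain of ChAT-Cre mice. Start with 200 to 300 nl per site, allow three to four weeks, and give Cre-negative littermates the same virus. If you need timed ablation, use AAV-FLEX-DTR followed by systemic toxin, making sure those mice do not carry the iDTR allele.

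To use your existing double positives, mu p75-saporin is a good fallback, though ventricular delivery can also damage Purkinje cells. Local diphtheria toxin is possible too, but needs a small dose pilot because it can spread to striatal cholinergic cells or leak into the circulation. Track droppings daily as well as weight, since retained gut contents can hide weight loss, and wait about two weeks before counting forebrain neurons.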